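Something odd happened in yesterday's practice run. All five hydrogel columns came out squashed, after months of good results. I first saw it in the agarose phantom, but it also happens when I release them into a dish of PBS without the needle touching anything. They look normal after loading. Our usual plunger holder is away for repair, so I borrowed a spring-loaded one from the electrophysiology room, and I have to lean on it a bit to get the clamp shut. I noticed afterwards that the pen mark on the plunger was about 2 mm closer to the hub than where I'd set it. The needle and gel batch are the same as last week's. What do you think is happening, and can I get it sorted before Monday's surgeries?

The borrowed holder is almost certainly driving the plunger forward as you force the clamp shut, squashing the column inside the needle. That fits the 2 mm shift and the normal appearance after loading, and the PBS result rules out the phantom. You should be able to fix it well before Monday.

To confirm, load a spare column and watch the pen mark against a ruler as you close the clamp, leave it for five minutes, and retract the needle. A jump on closing confirms the diagnosis. Drift while it sits means the spring is pushing along the plunger or the jaws are slipping. During retraction, the hub should travel towards the mark, so judge that step against the frame, relative to which the plunger must stay still. Release another column into PBS without the holder as a control.

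The simplest fix is to close the clamp before there is any gel in front of the plunger, then draw the column in through the tip. If you must load first, leave the plunger 3 to 4 mm clear with a rigid, removable stop against the hub, such as a small clamp on the wire. Close the holder, remove the stop, and advance under magnification until the plunger just meets the gel. A gap alone may not protect it, because trapped fluid can also push the column.

If the holder drifts or still needs force, replace it with a screw clamp, or fix the plunger to a rod on a second stereotaxic arm or micromanipulator.

Then run five columns into PBS and five into the phantom, using the exact surgical sequence, and go ahead if their lengths match last week's. If any are still squashed, postpone rather than implant them. On Monday, bring spare columns and put a tape flag on the plunger so movement is obvious. Check it just before each insertion, and reload with a fresh column if it has shifted.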